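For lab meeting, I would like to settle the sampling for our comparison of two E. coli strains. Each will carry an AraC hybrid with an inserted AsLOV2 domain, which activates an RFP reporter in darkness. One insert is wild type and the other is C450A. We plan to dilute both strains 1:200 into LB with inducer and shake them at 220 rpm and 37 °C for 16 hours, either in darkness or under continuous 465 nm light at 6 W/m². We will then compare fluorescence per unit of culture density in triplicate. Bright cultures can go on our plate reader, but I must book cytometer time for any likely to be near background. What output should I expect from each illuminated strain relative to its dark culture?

The wild-type prediction is straightforward. Blue light forms a bond between C450 and the flavin, loosening the Jα helix, which should switch off your dark-active hybrid. Illumination starts at a 1:200 dilution, so growth should dilute most inherited RFP.

C450A cannot form that bond and is customarily treated as locked in the dark state. However, it still binds flavin and absorbs blue light. Cysteine-free LOV domains can be photoreduced to the neutral semiquinone, which protonates flavin N5 just as the adduct does and can drive similar signaling.

Is your light too weak for that? At 465 nm, a photon carries about 4.3 × 10⁻¹⁹ J. With a flavin absorption cross-section near 4 × 10⁻²¹ m², the excitation rate is 6 × (4 × 10⁻²¹)/(4.3 × 10⁻¹⁹), or about 0.06 per second before shading. Over hours, even inefficient reduction could matter. The cytoplasm supplies electron donors, and dense LB cultures become oxygen-poor despite shaking, which could slow reoxidation. I therefore cannot dismiss a response in the mutant.

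Other explanations for dimming seem less important. RFP absorbs weakly at 465 nm, so bleaching should be slight, and dividing by density should largely handle modest growth differences at this intensity.

I expect illuminated wild type to fall far below its dark culture, plausibly close to background, and I am fairly confident of that. For illuminated C450A, my best estimate is a partial drop from its bright dark level, leaving it above illuminated wild type. That is much less certain, because photoreduction is an inferred risk in this hybrid, and the outcome could range from little change to nearly full shutoff.

Book cytometer time for both illuminated strains, and run aliquots of their dark cultures in the same session so that each ratio comes from one instrument. Include a reporter-free strain to define background.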